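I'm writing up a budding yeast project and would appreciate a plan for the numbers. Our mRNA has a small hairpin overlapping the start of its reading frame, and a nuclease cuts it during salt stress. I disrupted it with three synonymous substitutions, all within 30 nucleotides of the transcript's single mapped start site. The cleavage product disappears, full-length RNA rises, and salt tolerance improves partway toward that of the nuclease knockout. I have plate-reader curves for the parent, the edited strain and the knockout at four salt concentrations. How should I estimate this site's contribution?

Your substitution strain is suitable for the usual rescue calculation.

The thing to consider with a recoded decay element in yeast is whether the new bases supply a splice acceptor. When a usable donor and branch point lie upstream, that can send transcripts into spliceosome-mediated decay and hide part of the rescue, even though cleavage is gone. It would call for an in-frame deletion, a junction search and a donor mutant. However, your changes all fall within the first 30 nucleotides of the RNA. That leaves too little room upstream for a donor and branch point at working distances, so an acceptor there would have no partner. You can proceed without those extra strains.

1. Verify the locus by sequencing, and confirm that cleavage is absent at each salt concentration you intend to report.

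2. Compare protein output per transcript in unstressed parent and edited cells. Changes near a start codon can affect translation, and you want the growth difference to reflect RNA survival.

3. Subtract the blank from each curve and fit log optical density against time during exponential growth. Average technical wells so that each independent culture contributes one rate.

4. At each concentration, subtract the parent's mean rate from the edited strain's mean rate. This is the growth gained by protecting the site.

5. Divide that gain by the knockout's mean rate minus the parent's. The result is the fraction of the nuclease's effect explained by this site. Resample cultures for a confidence interval, and omit the fraction wherever the denominator is close to zero.

6. Plot the gain and the fraction against salt concentration without pooling them, since the importance of cleavage can change with stress strength.

It is reasonable to report the partial rescue as a partial contribution. The knockout also spares the nuclease's other substrates, which may account for its further advantage.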